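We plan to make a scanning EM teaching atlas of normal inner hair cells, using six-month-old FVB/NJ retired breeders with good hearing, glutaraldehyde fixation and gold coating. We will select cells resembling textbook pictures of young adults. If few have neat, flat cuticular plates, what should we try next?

You are sorting normal from abnormal by external form, which lumps together things of quite different origin. Bird pathologists face this when a vessel stuffed with small parasites mimics one giant parasite stage.

Your rejects could similarly include healthy cells that resemble swollen ones. Wild-type FVB/NJ plates can enlarge and form a small knob by about four months despite good hearing. The cause is unknown and the evidence comes from one colony, but discarding such cells could erase normal anatomy from your atlas.

Before changing fixative, compare several wild types of that age at one cochlear position. Have radial sections examined by transmission EM. If the bulging plates are dense and homogeneous, with no breaks or displacement, include them as normal, and put age and strain in the caption.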